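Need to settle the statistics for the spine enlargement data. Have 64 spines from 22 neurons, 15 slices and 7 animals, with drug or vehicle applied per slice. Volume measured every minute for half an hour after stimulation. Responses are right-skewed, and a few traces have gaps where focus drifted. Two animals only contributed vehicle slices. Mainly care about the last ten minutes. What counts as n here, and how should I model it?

Your n for treatment is 15 slices, since slices received drug or vehicle. Report all four counts.

- Average each spine's log(volume/baseline) over minutes 21 to 30, which reduces skew and avoids modelling autocorrelation.
- Use available frames without interpolating, requiring perhaps five of ten, and check that gaps are similar between groups.
- Fit `response ~ treatment + (1|animal/slice/neuron)` in lmerTest with Kenward-Roger degrees of freedom. Exponentiate the effect and its 95% confidence interval to report a drug/vehicle ratio.
- Keep the vehicle-only animals, then check that the estimate holds without them.

If the fit is unstable, average within neurons, then slices, and fit treatment plus animal to those 15 values. Plot slice means coloured by animal.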